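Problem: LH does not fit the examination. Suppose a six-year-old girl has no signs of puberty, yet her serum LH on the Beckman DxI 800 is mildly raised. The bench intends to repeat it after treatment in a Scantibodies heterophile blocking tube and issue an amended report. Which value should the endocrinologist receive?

Do not amend on the repeat alone. These tubes falsely raise DxI LH in a substantial minority of such children's sera, sometimes tenfold to fortyfold, perhaps through interaction with the assay's anti-mouse particle coating. The same treated sera barely change on the Roche Cobas e601.

Test untreated and treated portions on both analyzers, allowing for their normal offset. A fall into agreement supports successful blocking. If the DxI value instead rises well above the Cobas readings, discard it and give the endocrinologist the untreated Cobas result, with the method identified.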